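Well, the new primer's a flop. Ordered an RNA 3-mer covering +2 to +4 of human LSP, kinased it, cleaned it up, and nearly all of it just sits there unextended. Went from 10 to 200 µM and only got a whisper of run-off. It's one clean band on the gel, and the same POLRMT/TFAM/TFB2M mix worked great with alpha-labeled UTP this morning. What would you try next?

I'd move the primer back one base and order AAA, covering +1 to +3. Your 3-mer, AAG, looks better anchored but primes poorly, probably because it skips +1 and sits badly in the initiation complex, so adding more is unlikely to help. Kinased AAA extends efficiently despite being a homopolymer. Avoid the dinucleotide AA, which slips or adds G early to make the same dead-end AAG.

- Kinase AAA as before and start at 10 µM with 500 µM NTPs. Check that GTP alone extends it by one base and that all four NTPs give the full run-off. The primer is in large excess over template, so most will stay unextended even when it works.
- If the run-off is still weak, drop the primer and end-label with gamma-32P ATP, since LSP starts with A. Try 10 to 20 µCi per reaction with about 50 µM cold ATP and at least 100 µM of the other NTPs. Expose overnight, since each transcript carries only one label.
- If you only need molar yields, use this morning's reaction conditions and divide the moles of UMP in the run-off by its U count.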